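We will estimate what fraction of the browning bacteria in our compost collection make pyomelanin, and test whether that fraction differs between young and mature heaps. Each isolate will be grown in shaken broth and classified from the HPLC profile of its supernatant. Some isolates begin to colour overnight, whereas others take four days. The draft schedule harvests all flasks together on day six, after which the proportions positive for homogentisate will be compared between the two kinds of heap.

Each isolate will instead be sampled at its own first visible browning, and the supernatant acidified and frozen immediately. Free homogentisate can fade long before darkening ends, so a common harvest could misclassify early producers and turn a difference in speed into an apparent difference in prevalence. Because evidence for this timing outside *Aeromonas* is thin, we will also bracket onset at intervals of 12 hours or less. A confirmed peak at any time will count as positive. Negative isolates sampled only after browning began will be regrown before we calculate the proportions.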